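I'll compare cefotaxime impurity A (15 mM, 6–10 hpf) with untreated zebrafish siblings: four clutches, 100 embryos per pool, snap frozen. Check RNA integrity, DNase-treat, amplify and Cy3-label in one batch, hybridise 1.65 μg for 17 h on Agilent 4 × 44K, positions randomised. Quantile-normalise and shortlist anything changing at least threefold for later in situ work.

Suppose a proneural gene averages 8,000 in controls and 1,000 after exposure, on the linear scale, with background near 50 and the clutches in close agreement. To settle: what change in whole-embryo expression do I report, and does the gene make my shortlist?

The first consideration is whether both signals lie in the array's useful range. A reading of 8,000 is well below even a 16-bit scanner ceiling of about 65,000, while 1,000 is twenty times background. Subtracting background gives 7,950/950, or 8.4 rather than 8. The loading and 17-hour hybridisation are standard for this format, and incomplete hybridisation should affect the same probe proportionally in both groups.

Quantile normalisation could mislead if much of the transcriptome moved in one direction. However, it would have to exaggerate this ratio about 2.7-fold to change the shortlist decision, which is unlikely for a well-measured probe with intact RNA labelled in one batch.

The exposure is substantial, roughly 6 g/L, so acidity or general toxicity could slow development. Several proneural genes rise towards the end of gastrulation, and a delay of roughly an hour within this four-hour window could contribute appreciably. That would affect the explanation for the decrease, but the transcript would still be less abundant at 10 hpf. Recording morphological stage during the in situ work will help distinguish delay from a more specific effect.

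The result to report is an approximately eightfold decrease in relative whole-embryo expression at 10 hpf, to 12.5% of the untreated level, or a log2 fold change of −3. The gene comfortably passes the threefold threshold and makes the shortlist.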